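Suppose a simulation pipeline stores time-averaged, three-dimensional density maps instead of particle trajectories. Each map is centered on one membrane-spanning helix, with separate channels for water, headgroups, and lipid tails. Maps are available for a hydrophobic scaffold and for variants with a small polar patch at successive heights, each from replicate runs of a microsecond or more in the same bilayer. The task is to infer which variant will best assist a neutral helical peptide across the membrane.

Consider how a polar patch shapes each channel. Near the surface, it meets water that is already present and changes little. Farther in, it pulls water after it. Near the midplane, it is largely beyond water's reach, although it still lowers the density of surrounding tails. Excess water thus rises and then falls with depth.

A crossing peptide, however, must get through the packed core, and depleting that core helps even when no water enters. The barrier generally keeps dropping toward the center. It follows that hydration cannot order these variants reliably. Thickness, which describes where the surfaces lie, can also miss the change inside. We need to integrate the tail channel.

A mean count equals number density summed over volume. With voxel volume v, lateral distance r from the helix, and height z from the midplane, define:

T = v × Σ ρ(tail), over r ≤ 2.0 nm and |z| ≤ 0.5 nm.

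The slab is thin so that tails elsewhere do not dilute the central deficit. Water arrives from the surfaces and needs a larger region:

W = v × Σ ρ(water), over r ≤ 2.5 nm and |z| ≤ 2.0 nm.

For off-center patches, also sum positive and negative z separately. Any helix displaces lipid, so remove that shared contribution using the scaffold:

Dry disruption = T(scaffold) − T(variant).

Wet disruption = W(variant) − W(scaffold).

Exclude variants that did not stay transmembrane, and plot both differences against patch depth. Attach replica errors, as the underlying counts may be only a few percent apart. Order by the dry term, consult the wet term for near equals, and default to the deeper patch when unresolved. Low hydration never disqualifies a central patch.

This argument is not a proof, and reports from different groups are mixed. Test it with barrier calculations on the leaders and the most hydrated variant. The integration limits come from Martini 2 and need rechecking for other models or membranes, and neither integral includes helix–peptide attraction.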